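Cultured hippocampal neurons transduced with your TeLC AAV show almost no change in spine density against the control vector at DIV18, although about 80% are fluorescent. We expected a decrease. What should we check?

Your result may well be right. Hippocampal neurons can form spines at roughly normal density with very little transmitter release, so a decrease is not a safe expectation. First confirm the block, though, because fluorescence shows transduction rather than toxin activity.

The quickest check is a VAMP2 western blot on sister wells, using an antibody that loses its signal on cleavage, with synaptophysin for normalisation. At 80% transduction, most intact VAMP2 should be gone. Immunostaining works too and reveals spared terminals. If you can patch, evoked EPSCs should be greatly reduced and miniature events much rarer.

If plenty of VAMP2 remains, try a fresh aliquot at three and ten times your dose, watching cell health and matching the control dose. If the construct is Cre-dependent, check that the fluorescence really reports TeLC expression. Timing also matters, since AAV needs about a week to express well. Transduction after DIV10 may leave most spines formed before the block, so try DIV3 to 5 and confirm cleavage by DIV10.

If cleavage is good, consider the remaining input. TeLC silences a neuron's output, while its spines receive input from other cells, including the untransduced 20%. Stain for VAMP2 and vGlut1 to see how many terminals on your measured dendrites are spared, and aim for over 90% transduction if there are many.

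Also check that you can resolve a change. With so many fluorescent cells, overlapping processes hide thin spines, so use a sparse label in a second colour. Count blind on 10 to 15 neurons per condition in each of at least three preparations, treating the preparation as the replicate. Measure head width and filopodia too, because shape can change while density holds.

For an independent test, apply 10 µM NBQX and 50 µM D-APV over the same period, which blocks AMPA and NMDA responses to all inputs. If density holds under both treatments, report that with its confidence interval.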